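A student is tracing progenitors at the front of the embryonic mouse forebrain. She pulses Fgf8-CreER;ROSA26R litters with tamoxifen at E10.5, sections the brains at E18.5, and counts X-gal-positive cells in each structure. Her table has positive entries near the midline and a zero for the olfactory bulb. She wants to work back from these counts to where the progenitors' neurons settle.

Her zero rests on one pulse and one reporter. Approximately, blue cells = descendants × fraction recombined × fraction of those expressing detectable lacZ. Any factor can erase the signal.

Test recombination first, using earlier pulses, because suitable drivers let ROSA26R label most adult forebrain neurons. Then test expression against a matched Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross, which shows neurons but omits progenitors. Tau-only label suggests that the last factor failed. Qualitative evidence suggests such unexplained gaps in Fgf8-CreER and Fgf17-CreER lineages by E18.5, but findings vary among labs, so she must check hers.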